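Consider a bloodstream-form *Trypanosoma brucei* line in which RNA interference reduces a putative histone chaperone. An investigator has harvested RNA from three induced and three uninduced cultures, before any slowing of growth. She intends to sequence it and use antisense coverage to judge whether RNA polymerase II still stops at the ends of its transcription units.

She should prepare both poly(A)-selected and rRNA-depleted stranded libraries from each sample, since they expose different defects. Depletion captures the unit-wide antisense increase characteristic of H4v loss, which selection barely registers. It also recovers about 10–100 times more baseline antisense, probably explaining why it misses the termination-site peaks visible in poly(A) RNA after base J loss. Extra sequencing cannot undo that dilution. Within each preparation, she should divide induced by uninduced antisense, in reads per million mapped reads, and examine boundaries and whole units separately before judging termination normal.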